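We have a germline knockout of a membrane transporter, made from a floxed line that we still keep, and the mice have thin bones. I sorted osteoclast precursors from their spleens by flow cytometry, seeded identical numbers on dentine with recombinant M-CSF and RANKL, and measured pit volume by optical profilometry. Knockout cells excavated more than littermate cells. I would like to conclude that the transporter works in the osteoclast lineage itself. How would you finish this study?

That conclusion could credit the osteoclast with an effect that began entirely in another tissue. Your precursors developed under a mutant animal's hormones and cytokines. Sorting removes their neighbours, but it does not undo what those signals have already done, and precise pit measurements cannot tell the two causes apart.

Remove the gene after the cells leave the mouse. Cross your floxed line to CreERt2 and sort precursors from tamoxifen-naive carriers and Cre-negative littermates. Give half of each sample vehicle and half 4-hydroxytamoxifen, initially 300 nM for 72 hours in M-CSF. Verify viability and transporter loss, then seed on dentine, including submaximal RANKL and wells without RANKL. Calculate the drug-induced change in pit volume in carriers, subtract the change in littermates, and compare the confidence interval with your germline effect.

A similar increase supports your claim. A clear absence despite efficient deletion points towards other cells, although this test can miss roles earlier in development. Lineage-restricted Cre lines can then locate the source. Meanwhile, write only that precursors from knockout animals resorb more.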